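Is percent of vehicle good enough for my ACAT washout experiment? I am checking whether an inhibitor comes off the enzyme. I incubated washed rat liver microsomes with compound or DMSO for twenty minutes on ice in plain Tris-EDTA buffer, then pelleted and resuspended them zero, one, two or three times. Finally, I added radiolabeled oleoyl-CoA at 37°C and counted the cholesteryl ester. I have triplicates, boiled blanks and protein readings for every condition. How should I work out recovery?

Yes, the ordinary comparison with vehicle is right for this experiment.

Washout results become misleading when ACAT is inhibited in living cells. Cholesterol keeps arriving at the blocked enzyme and accumulates, so a later oleate pulse shows a burst that exaggerates recovery. That situation calls for solubilizing the cells and assaying them in mixed micelles with excess cholesterol.

Your treatment, however, was applied to washed microsomes on ice in plain buffer. There was no cellular traffic delivering cholesterol, and the DMSO tubes had no acyl-CoA supply with which to consume theirs. Both sets therefore entered the reaction with the same cholesterol, and you can use the counts you have.

1. Subtract the boiled blank from each sample's cholesteryl ester dpm.
2. Divide by the specific radioactivity of your oleoyl-CoA, in dpm per pmol, to obtain the amount of product.
3. Divide again by the reaction time in minutes and the milligrams of protein assayed. Use the protein reading taken after washing, because each spin loses some material.
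4. Calculate 100 × treated activity ÷ mean activity of DMSO samples given the same number of washes. This accounts for activity lost through handling.
5. Plot those percentages against wash number, showing the individual replicates.
6. Confirm that the zero-wash samples are clearly inhibited and that your reaction time and protein amount fall within the linear range.

A climb toward 100% means that the inhibition is reversible and that washing removes the compound. If activity stays low, be careful about calling the inhibitor irreversible, because a hydrophobic, tightly binding compound can remain in membranes through many washes. In either case, report the buffer volume and duration of each wash so that others can reproduce the curve.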